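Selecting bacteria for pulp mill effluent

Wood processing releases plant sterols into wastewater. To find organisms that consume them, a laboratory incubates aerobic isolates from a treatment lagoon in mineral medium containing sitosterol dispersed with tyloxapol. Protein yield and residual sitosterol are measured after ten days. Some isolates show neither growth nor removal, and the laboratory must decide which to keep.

Discarding isolates at this stage risks losing real degraders. A dispersant that serves one bacterium may fail its close relative, and success with a different sterol gives no assurance. The evidence comes from a few actinobacteria on cholesterol and testosterone, so check its relevance to sitosterol directly.

Retest every inactive isolate in the two missing formulations, one without carrier and one with methyl-β-cyclodextrin. Begin with 0.5–1 mM sterol and 0.5–1.5% cyclodextrin, after confirming that the organism tolerates the carrier on a familiar substrate.

For each formulation, subtract the protein of an inoculated sterol-free flask from that of the test flask. Extract the entire culture, look for metabolites, and calculate removal as 1 − (sterol in culture ÷ sterol in a matching sterile flask). Keep any isolate that repeatedly grows and removes sterol in even one formulation.

If all three fail, repeat them with an extra substrate that supports growth. Removal under those conditions may be useful in effluent, although it does not demonstrate growth on sitosterol alone. List the formulations tried beside every remaining negative.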